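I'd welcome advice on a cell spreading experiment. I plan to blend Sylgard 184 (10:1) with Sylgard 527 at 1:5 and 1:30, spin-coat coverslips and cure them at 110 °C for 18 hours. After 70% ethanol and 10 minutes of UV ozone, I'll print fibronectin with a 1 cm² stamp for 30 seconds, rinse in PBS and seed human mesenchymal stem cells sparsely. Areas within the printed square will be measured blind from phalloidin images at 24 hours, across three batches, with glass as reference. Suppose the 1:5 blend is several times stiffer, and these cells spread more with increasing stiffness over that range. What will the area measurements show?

The first thing I would weigh is whether the blends receive equal fibronectin. The softer one is tackier and has more mobile silicone, which could alter transfer. However, both are mostly Sylgard 527, get the same oxidation and conform readily to a stamp. To override stiffness, one coating would have to be sparse enough to limit adhesion. Modest differences in a printed layer are unlikely to do that, especially after 24 hours of cells adding their own matrix. Staining a spare pair for fibronectin would reveal any gross patchiness.

UV ozone also deserves thought, because a continuous glassy skin could hide the softness beneath. That generally takes plasma or considerably longer exposure, and ten minutes in a typical cleaner mainly changes surface chemistry. The long cure limits reactive residues, ethanol evaporates readily from a thin film, and PBS removes loose protein, so none should favour either blend.

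Given your assumptions, I expect larger mean cell areas on the 1:5 blend than on 1:30, with overlapping distributions and glass probably similar to or above 1:5. The square is far too large to confine the cells, and sparse seeding avoids crowding, so stiffness is the likeliest explanation for that difference.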